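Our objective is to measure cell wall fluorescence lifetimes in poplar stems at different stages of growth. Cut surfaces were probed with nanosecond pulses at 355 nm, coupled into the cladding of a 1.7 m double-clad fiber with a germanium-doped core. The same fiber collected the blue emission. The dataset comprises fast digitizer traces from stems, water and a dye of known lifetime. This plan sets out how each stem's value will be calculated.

Ordinarily one takes the centroid of the entire trace, but that would include spectrally overlapping fiber fluorescence and underestimate the lifetime. Most of that light arises near the fiber entrance, so it precedes stem emission by a round trip, roughly 17 ns. We will therefore keep a window running from the trough between the pulses through five to seven lifetimes. After baseline correction, the stem's lifetime equals its windowed centroid minus the dye's, plus the dye's known lifetime. The separation is established for only one setup, so our water traces must show no decay in this window.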